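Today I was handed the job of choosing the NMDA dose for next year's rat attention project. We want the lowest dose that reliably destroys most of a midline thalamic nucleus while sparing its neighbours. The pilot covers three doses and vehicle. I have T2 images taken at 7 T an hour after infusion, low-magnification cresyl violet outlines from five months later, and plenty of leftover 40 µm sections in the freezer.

My choice depends on where neurons actually died, and neither set of outlines tells me that.

If I trusted the scans for size, I would underdose. They catch oedema at its fullest, covering something like five times the eventual lesion, so healthy neighbours would look destroyed. The ratio is too erratic to divide out. Still, vehicle barely lights up, so substantial brightness tells me which infusions took. I will count failures separately for each dose.

If I trusted the cresyl violet, I would overdose. Glial staining blurs the boundary, leaving perhaps half the lesion traceable at that magnification, and probably less after five months.

So I need NeuN on the leftovers. I will take every fourth section from a random start, draw around the neuron-free territory with its gliosis, and multiply the area total by 0.16 mm. Scoring loss inside and outside the nucleus separately will let me pick the dose.

Other groups have had mixed results, so I will plot both existing measures against NeuN in our own rats before recommending a dose or a screening threshold.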